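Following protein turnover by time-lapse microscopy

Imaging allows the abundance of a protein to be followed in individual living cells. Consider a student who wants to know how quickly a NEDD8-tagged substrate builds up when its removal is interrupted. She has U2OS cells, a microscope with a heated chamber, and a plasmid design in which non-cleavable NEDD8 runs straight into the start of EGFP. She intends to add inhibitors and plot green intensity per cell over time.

The most important decision comes at the cloning stage: separate NEDD8 from EGFP with a spacer. In mammalian cells, the direct fusion gives severalfold less light per molecule than a well-behaved reporter, and its faint signal may come largely from traces of cleaved GFP. An intensity trace can thus stay flat while the substrate builds up. Faulty folding or chromophore maturation is suspected but unproven. Testing in bacteria offers no reassurance, since the same fusion is bright in E. coli.

1. Insert eight spacer residues, preparing two candidates if possible. A lysine in the spacer is no reason to reject it.

2. Limit junction cleavage by changing glycines 76 through 78 of the NEDD8 precursor to alanine. Blot for GFP with and without inhibitors. The fusion runs near 36 kDa and free GFP near 28 kDa, but an intact band does not establish fluorescence.

3. Treat the U2OS cells with 10 µM MLN7243, a ubiquitin E1 inhibitor, for two to three hours. Forced accumulation distinguishes a scarce protein from a dark one.

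4. Image treated and untreated cultures at fixed settings, and blot matched cultures within the linear range. Calculate brightness as (treated minus untreated mean cell fluorescence) divided by (treated minus untreated band intensity). Do likewise for a destabilized GFP known to fluoresce, using the same blot. If the new reporter is severalfold dimmer, redesign the spacer or measure turnover by blotting.

5. Perform a cycloheximide chase with blotting to confirm that degradation remains fast. A half-life around half an hour, typical of the direct fusion, is a useful guide.

6. Verify flat imaging traces by blot, especially with autophagy inhibitors.

The spacer's benefit is established only for one spacer with EGFP in one mouse line under E1 inhibition. Repeat the brightness measurement whenever the junction, fluorophore or host changes.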